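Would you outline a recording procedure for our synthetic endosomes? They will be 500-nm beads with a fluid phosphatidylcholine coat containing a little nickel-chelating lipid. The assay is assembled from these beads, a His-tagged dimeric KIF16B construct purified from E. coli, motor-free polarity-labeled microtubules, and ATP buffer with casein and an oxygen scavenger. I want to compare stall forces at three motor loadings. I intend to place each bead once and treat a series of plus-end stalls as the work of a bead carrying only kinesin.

One placement per bead is right for this experiment. Assigning motors that way goes wrong with lipid-coated beads loaded from rat brain or Dictyostelium releasate, which supplies motors of both directions. Those beads usually pull one way during a placement, yet many pull the other way after release and return.

Your sole motor is a plus-end kinesin made in E. coli, which contributes no microtubule motors, and nothing else in the chamber supplies one. Whether hidden activity comes from motors outside the contact patch or from one team excluding another, it requires an opposing motor, and your beads have none.

1. Prepare the three loadings from one batch of coated beads and one motor preparation. Keep incubation time, ATP concentration and temperature the same.
2. Trap a free bead, and calibrate the position detector and trap stiffness at your working height. Choose a stiffness that keeps stalls within the linear range at the highest loading.
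3. Lower the bead onto a polarity-labeled microtubule and record for a fixed period, using the same period for all beads.
4. Note whether the bead moves, so that you can report the motile fraction at each loading.
5. Identify stalls with a plateau criterion chosen beforehand. Calculate each force as the trap stiffness multiplied by the displacement from the trap center.
6. Move on to a fresh bead, and alternate the loadings through the session so that aging of the motor stock affects them equally.
7. Summarize the stalls for each bead, and use beads as the replicates, since stalls from one bead share the same motors.

Label every bead with plus-end stalls as carrying KIF16B alone, and compare the per-bead stall forces from those single placements across your three loadings.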